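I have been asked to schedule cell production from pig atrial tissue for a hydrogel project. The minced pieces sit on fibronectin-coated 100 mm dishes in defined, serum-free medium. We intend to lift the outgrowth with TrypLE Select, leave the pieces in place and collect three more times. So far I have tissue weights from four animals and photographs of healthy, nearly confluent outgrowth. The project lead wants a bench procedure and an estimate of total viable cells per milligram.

I am tempted to multiply the first count by four, but that assumes the dish survives collection as well as the tissue does. TrypLE is a protease, and about seven minutes may be enough to remove the fibronectin. Serum would bring in new attachment proteins, whereas our medium may bring none. The pieces could go on releasing cells that have nothing to grip, and our later collections would collapse. I cannot trust leftover coating or the cells' own matrix to prevent that.

So fibronectin goes back on every time the pieces stay in culture. My procedure will read as follows.

1. Aspirate the medium and wash with saline free of calcium and magnesium.
2. Apply 1× TrypLE Select at 37°C until the outgrowth releases, allowing seven or eight minutes at most.
3. Dilute and recover the suspension, then gently wash away the remaining enzyme, keeping the pieces seated.
4. Cover plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes, starting with about 5 mL per dish at 37°C.
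5. Exchange this for complete serum-free medium and incubate.
6. Collect again near confluence, provisionally in a week.

Step 4 is the one I must underline, because washing alone repairs nothing. Between collections I will look for flattened cells moving outward. If I find clumps beside the tissue and empty plastic beyond, I will suspect adhesion before deciding the tissue is spent.

The evidence is thin and comes from human tissue, the stripping is inferred, and some setups seem unaffected. Pig tissue therefore needs its own check. At the next preparation I will divide each animal's tissue by weight among refeeding alone, recoating, and medium containing 10 µg/mL fibronectin. Viable cells per milligram and the ratio of second to first harvest will give me the forecast. Until then, I will promise only the first collection.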